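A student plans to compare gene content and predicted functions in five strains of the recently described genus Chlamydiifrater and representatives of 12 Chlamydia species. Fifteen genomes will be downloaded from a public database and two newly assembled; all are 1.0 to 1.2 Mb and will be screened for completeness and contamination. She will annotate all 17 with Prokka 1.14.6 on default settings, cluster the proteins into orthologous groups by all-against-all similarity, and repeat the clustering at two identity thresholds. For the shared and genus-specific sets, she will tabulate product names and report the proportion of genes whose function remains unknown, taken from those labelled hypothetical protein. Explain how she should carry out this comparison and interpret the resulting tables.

Consider what happens to one chlamydial protein in this pipeline. Prodigal predicts it, and Prokka compares it with small transposase and resistance databases, a filtered subset of Swiss-Prot, and then HAMAP profiles. If nothing matches well enough, it becomes a hypothetical protein. Any informative name it carried in the downloaded genome has been discarded along the way.

A ribosomal protein passes through with its name intact. An inclusion membrane protein, a type III effector or a divergent polymorphic membrane protein often does not, because these lineage-specific families are thinly represented in those databases, even when their roles are known. To matter, this need only affect a few dozen of the roughly 1,000 genes per genome. As a rough estimate, default Prokka could call 35 to 50% hypothetical, with a hundred or more of those assignable to a family or function by better references. Annotating everything identically does not cancel the bias, because it falls hardest on the genus-specific sets she wants to interpret.

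The same protein could also be split from its true orthologues by a strict identity cutoff and appear genus-specific. Her two thresholds will reveal much of that sensitivity, and a direct search of the other genus can confirm important absences. Clustering uses sequences, so missing names do not harm it.

She can keep the quality screening, uniform gene calling and clustering, but the hypothetical fraction as planned will overstate how much is unknown. She should rerun all 17 genomes with curated Chlamydia proteins supplied through --proteins, or use Bakta or PGAP, and add InterProScan or eggNOG-mapper assignments. She should then tabulate each orthologous group as having a known function, a family or domain assignment only, or no assignment. Any remaining excess of unassigned genes in Chlamydiifrater may partly reflect how little the genus has been studied, so it does not by itself demonstrate novel functions.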